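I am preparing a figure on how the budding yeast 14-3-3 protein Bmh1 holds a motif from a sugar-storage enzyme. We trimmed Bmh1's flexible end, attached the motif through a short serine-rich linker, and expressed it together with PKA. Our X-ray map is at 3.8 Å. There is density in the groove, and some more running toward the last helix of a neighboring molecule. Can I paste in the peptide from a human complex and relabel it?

Relabeling could give you the wrong phosphoserine and a chain pointing the wrong way. PKA may phosphorylate a linker serine just before the motif's arginines, allowing that stretch to bind backwards.

Trace the extra density from the neighbor's conserved C-terminal tryptophan to the phosphate and count residues, allowing at most about 3.5 Å each. A continuous path too short for your intended serine implicates the linker, although proximity alone does not. Refine feasible candidates identically in both directions, and report ties as ambiguous. Evidence for reversal is limited, so check with a linker free of serine and threonine.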